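**Measuring CALHM6-dependent ATP release**

Briefly removing extracellular calcium triggers ATP release from cells expressing CALHM1, but gives no detectable release that depends on mouse CALHM6. A 20-minute chelation fails both in transfected HEK-derived cells and in mouse bone marrow-derived macrophages, even after interferon-gamma priming, which induces the protein. Yet unprimed macrophages do release ATP in a CALHM6-dependent way over three hours of stimulation with poly(I:C) and LPS. Borrowing the CALHM1 assay would therefore lead you to conclude, wrongly, that CALHM6 has no role.

**Why calcium removal fails**

The cause is not established. Tagged CALHM6 is mostly intracellular in resting mammalian cells, so one possibility is that too little is at the surface. Alternatively, calcium removal may be a poor trigger wherever the channel sits: in frog oocytes, CALHM6 conducts despite millimolar calcium. An immunoblot of total protein cannot settle this, because it doesn't show location.

**What to do**

This is a workable assay for mouse bone marrow-derived macrophages.

1. Plate resting wild-type and CALHM6-knockout cells at 150,000 per well in 48-well plates, in ordinary calcium-containing culture medium.
2. Add 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156, an inhibitor of ATP breakdown, together. Give control wells of both genotypes the inhibitor alone.
3. Let ATP accumulate for three hours without changing the medium.
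4. Assay the supernatant by luciferase, against nanomolar standards in matching medium.
5. Subtract the knockout's rise on stimulation from the wild type's. Compare LDH release too, since unequal lysis would mimic the signal. Equal LDH excludes only gross differences, and very little lysis yields nanomolar ATP.

Expect both genotypes to give roughly 10 nM ATP without stimulation. Stimulation a little more than doubles this in wild type, and about three quarters of that rise depends on CALHM6.

**Limits**

These conditions work together, but they are not known optima, and which components are necessary, including calcium, is not established. The assay shows dependence on CALHM6, without showing that ATP passes through its pore.

Whether the long assay works in transfected lines, human cells or already primed macrophages is open, so pilot it with matched cells lacking CALHM6. If you want to use chelation, run it alongside, and rely on it only if it also separates cells with and without CALHM6. If neither assay does, check CALHM6 expression and recovery of spiked ATP before interpreting the result.

Keep calcium removal for CALHM1. For CALHM6, start with accumulation during stimulation, and never rule out a role on a negative chelation result alone.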